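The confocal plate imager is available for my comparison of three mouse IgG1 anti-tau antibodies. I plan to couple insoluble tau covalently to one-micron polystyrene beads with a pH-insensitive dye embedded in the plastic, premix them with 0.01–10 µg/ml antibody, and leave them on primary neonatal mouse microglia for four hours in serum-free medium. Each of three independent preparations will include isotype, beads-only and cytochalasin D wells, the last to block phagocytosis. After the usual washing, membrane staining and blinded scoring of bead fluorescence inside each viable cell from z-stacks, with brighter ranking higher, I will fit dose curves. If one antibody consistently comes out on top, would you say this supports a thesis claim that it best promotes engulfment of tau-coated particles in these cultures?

Beads stuck to the cell surface fluoresce as brightly as engulfed ones, so an antibody that merely improves attachment could appear to promote uptake. Here, though, one-micron beads are large enough to locate against a stained membrane in confocal stacks. Cytochalasin D permits binding while blocking engulfment, so those wells will show how much surface signal is being misread as internal.

Brightness could also mislead if it depended on what happens after uptake. A label on tau could be lost through digestion, and a pH-sensitive label would track acidification. This dye is enclosed in plastic that microglia cannot digest and does not respond to pH. Internal fluorescence should therefore rise in proportion to the beads accumulated over four hours, even if the antibodies differ in how quickly their cargo is processed.

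Bivalent antibodies might bridge beads into clusters that settle faster or enter together. That would affect how an antibody increases uptake, but the beads scored inside would still have been engulfed, and the claim does not specify a mechanism or count separate engulfment events. Gross clumping would be visible in the stacks, while the thousandfold dose range guards against ranking on one favorable concentration.

Differences unrelated to tau recognition are the remaining concern. All three antibodies are mouse IgG1 acting on mouse cells, so they should engage the same Fc receptors. Serum-free medium removes competing serum immunoglobulin and complement, covalent coupling limits tau shedding, and the isotype and beads-only wells establish background uptake. Blinded scoring across three independent preparations makes it unlikely that a consistent lead reflects observer preference or one unusual culture.

Yes, an antibody that consistently leads across these dose curves would support the claim that, of the three tested, it best promotes engulfment of tau-coated particles in these cultures. Confidence in that reading is high, because the wording matches what the assay measures. The comparison can go ahead as planned.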